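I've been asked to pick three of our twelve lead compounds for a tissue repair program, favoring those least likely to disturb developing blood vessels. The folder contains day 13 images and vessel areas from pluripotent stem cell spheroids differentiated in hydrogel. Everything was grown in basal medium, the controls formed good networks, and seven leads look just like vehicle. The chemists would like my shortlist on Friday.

My shortlist depends on those seven really sparing vessels, and I've only seen them where networks assemble inside spheroids. Adding VEGF and FGF2 yields a similar amount of network with more outward sprouting, and an apparently harmless compound could wipe that out.

I'll request a rerun with basal medium alongside medium containing 50 ng/mL VEGF and 20 ng/mL FGF2, judging each lead against its matching vehicle. Damage in either counts against it. Until then, Friday's list is provisional, because I can only favor leads once they spare vessels in both.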